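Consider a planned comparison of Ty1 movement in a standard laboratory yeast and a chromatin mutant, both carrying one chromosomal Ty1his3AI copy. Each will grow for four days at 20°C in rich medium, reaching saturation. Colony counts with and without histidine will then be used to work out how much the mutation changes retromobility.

A quick ratio could credit the mutation with an effect of harvest phase. The measured fraction is f = H/N, where H counts His+ colony formers and N counts all colony formers. It records accumulated events only if the marker is stably inherited and marked cells grow and plate normally. Yet in BY4741/BY4742, apparent rates can fall roughly sixfold by early stationary phase, and regrowing density-fractionated stationary cells overnight at 30°C can lower f. Your strains may share this dependence on history. Therefore, plate mid-exponential cultures directly after similar doublings, without treating their higher values as true insertion rates.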